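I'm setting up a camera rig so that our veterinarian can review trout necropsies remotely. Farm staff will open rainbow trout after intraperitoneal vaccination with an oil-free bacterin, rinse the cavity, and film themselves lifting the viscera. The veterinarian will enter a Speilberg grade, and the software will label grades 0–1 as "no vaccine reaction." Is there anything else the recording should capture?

Yes, add a close-up of the fat beneath the injection site, and change that label to "adhesions absent or minimal." Oil-free bacterins can readily leave pigment in trout without adhesions. Speilberg grades include pigment only at 5–6, so your software would pass those fish as unaffected. Give the veterinarian independent pigmentation and adhesion fields, each offering 0 (none), 1 (single), 2 (moderate) and 3 (extensive).

Rinsing also washes away evidence that no score captures. Film the unopened belly for distension, cut away from the injection site, and document fluid and vaccine residue individually before washing.

A camera cannot resolve microscopic fibrin. Have staff fix the injection site with fat, spleen, heart, liver and anterior kidney, including from normal-looking fish, for hematoxylin and eosin and for martius scarlet blue, which stains fibrin red.

Film early and late, alongside uninjected and buffer-injected fish, and export affected/examined counts per finding. Expected frequencies are poorly known, so check the rig by comparing video grades with direct examination of the same fish.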